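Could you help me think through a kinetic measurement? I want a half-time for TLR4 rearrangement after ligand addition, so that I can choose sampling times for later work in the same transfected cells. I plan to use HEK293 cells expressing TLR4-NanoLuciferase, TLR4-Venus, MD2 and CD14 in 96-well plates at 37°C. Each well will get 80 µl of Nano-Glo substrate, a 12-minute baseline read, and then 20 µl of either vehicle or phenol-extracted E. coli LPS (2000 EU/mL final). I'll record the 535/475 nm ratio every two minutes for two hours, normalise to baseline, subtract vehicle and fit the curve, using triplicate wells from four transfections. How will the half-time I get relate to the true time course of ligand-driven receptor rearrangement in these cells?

It should closely approximate the population half-time for rearrangement in these cells at this dose, including LPS delivery through CD14 and MD2, which is what your sampling schedule needs.

Energy transfer follows receptor geometry essentially instantly, the ratio largely cancels substrate decay, and vehicle subtraction removes dilution effects and drift. Might LPS shift the ratio nonspecifically? Your dose is roughly 0.2 µg/mL, far too little to disrupt membranes or absorb appreciable light, and both tags are inside the cell, away from the added LPS.

Two-minute reads will resolve a half-time of several minutes or longer, so sample at baseline and about 0.5, 1, 2 and 4 times your fitted value.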